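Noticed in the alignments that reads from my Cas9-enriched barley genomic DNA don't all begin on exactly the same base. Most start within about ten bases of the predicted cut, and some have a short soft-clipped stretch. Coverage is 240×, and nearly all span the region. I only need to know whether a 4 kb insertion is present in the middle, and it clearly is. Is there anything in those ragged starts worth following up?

No, those ragged starts are normal. Basecalling is less accurate at the very beginning of a read, so the aligner often shifts the start by a few bases, and the short soft clips are usually leftover adapter or poorly called bases. Neither affects a 4 kb insertion in the middle of the region. With 240× coverage and reads spanning the insertion and both flanks, you can go ahead and report it as present.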